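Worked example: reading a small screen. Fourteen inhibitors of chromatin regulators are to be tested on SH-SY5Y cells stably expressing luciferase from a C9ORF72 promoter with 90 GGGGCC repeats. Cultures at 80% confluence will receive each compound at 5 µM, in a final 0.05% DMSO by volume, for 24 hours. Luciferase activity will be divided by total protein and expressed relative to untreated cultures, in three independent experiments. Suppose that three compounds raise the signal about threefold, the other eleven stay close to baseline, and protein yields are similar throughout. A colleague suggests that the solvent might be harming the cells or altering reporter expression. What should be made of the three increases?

We can trace the signal from the integrated promoter to RNA, to luciferase, to light, and finally to light per unit protein. DMSO could in principle act along that route, and the untreated cultures lack it. To explain the hits, though, it would have to triple the signal at 0.05%, roughly 7 mM, a level that cultured cells generally tolerate well for a day.

We also have an internal comparison. All fourteen treatments contain the same DMSO, and eleven stay near baseline. If the solvent tripled expression, those eleven compounds would each have to cancel its effect almost exactly. The same reasoning argues against appreciable suppression by the solvent. A vehicle-only group is sensible in the follow-up, but its absence doesn't undermine these increases.

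Next we harvest and divide by protein. Could dying cells be left behind in the medium, shrinking the denominator? We would need to lose about two-thirds of the protein while keeping the light output, and yields are similar throughout. So the increase lies in the luciferase activity itself, and there is no sign of substantial cell loss.

That leaves the question of where along the route the compounds act. More transcription is the natural explanation for chromatin inhibitors, although they could be opening the integration site generally or stabilising the RNA or enzyme. This limits what we can say about mechanism and specificity, while leaving the measured increase intact.

We should take the three as real, compound-dependent increases of about threefold in reporter activity, and set the solvent explanation aside. They are reasonable hits to carry into dose-response testing, with an unrelated-promoter reporter and measurement of endogenous C9ORF72 RNA to establish how far the effect extends beyond this construct.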